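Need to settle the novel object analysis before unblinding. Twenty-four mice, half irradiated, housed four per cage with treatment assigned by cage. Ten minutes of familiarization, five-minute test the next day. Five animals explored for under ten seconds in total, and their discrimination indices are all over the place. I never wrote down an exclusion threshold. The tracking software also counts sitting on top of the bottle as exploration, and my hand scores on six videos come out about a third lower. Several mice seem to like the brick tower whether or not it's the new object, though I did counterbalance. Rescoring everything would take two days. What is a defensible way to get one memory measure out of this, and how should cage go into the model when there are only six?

Spend the two days rescoring blind, because counting climbing as exploration can bias the index toward the more climbable object. First, write and date a plan, noting that it was set after data collection but before unblinding.

- Define exploration as the nose pointing at the object within 2 cm, excluding sitting or climbing. Have a second person score about six videos.
- Use one index over the full five minutes: novel minus familiar time, divided by their sum.
- Exclude mice with under ten seconds of rescored test exploration. Twenty is also common, but would cost more animals, and rescoring may already push you beyond five. Report exclusions and total exploration by group, since irradiation could affect both.
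- Include novel object identity as a covariate. Counterbalancing protects against tower bias, but exclusions can upset the balance.

Cage is your experimental unit, so you have three per group. Fit treatment and novel object identity as fixed effects with a random cage intercept, using Kenward-Roger degrees of freedom, which should be around four for treatment. Specify now that if cage variance is estimated as zero, you'll use a t-test on the six object-adjusted cage means.

Repeat the analysis with all mice as a sensitivity check, plot animals by cage, and report the effect with its confidence interval. With six cages, a nonsignificant result won't show that memory was spared.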